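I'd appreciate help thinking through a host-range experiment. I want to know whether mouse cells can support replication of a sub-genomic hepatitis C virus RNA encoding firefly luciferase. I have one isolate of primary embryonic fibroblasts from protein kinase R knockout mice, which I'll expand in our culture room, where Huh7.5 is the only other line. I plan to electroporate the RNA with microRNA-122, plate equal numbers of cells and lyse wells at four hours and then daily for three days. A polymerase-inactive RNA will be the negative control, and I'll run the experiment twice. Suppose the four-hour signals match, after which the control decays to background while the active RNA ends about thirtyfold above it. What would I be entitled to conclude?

On entering a freshly pulsed fibroblast, either RNA is translated while the cell reseals and attaches, so matching four-hour signals indicate comparable delivery and translation. Over the following days, both RNAs face the same nucleases and cellular stress, and the early luciferase turns over. Only the RNA with a working polymerase can replace itself. Lingering input therefore cannot reasonably explain a thirtyfold gap at three days.

The RNA would also replicate if it landed in a stray Huh7.5 cell. Those cells are so permissive that roughly a percent of the culture might supply this signal. However, they would first have to enter through an actual handling error, and sharing a room does not make that likely. Primary fibroblasts have a short culture history, and nothing described suggests mixing or epithelial colonies. A human-specific PCR would be a cheap confirmation, since both runs use one isolate, but contamination is not the probable explanation.

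The result supports the conclusion that these protein kinase R knockout mouse fibroblasts, supplied with microRNA-122, permit transient, polymerase-dependent replication of the sub-genomic RNA. It does not show that either the knockout or the microRNA is required, or that mouse cells support the complete viral life cycle.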